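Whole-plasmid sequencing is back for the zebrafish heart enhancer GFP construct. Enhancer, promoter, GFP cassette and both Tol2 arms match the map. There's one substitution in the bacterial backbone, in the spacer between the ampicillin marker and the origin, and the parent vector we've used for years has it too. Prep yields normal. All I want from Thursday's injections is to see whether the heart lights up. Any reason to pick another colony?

No, go ahead with this one. The substitution is outside the Tol2 arms, the parent vector has worked with it for years, and everything that matters for expression is correct. Another colony would almost certainly carry it too.

For Thursday, a usual starting point is 1 nl containing about 25 pg each of clean plasmid and transposase mRNA, injected into the cell at the one-cell stage. Look at 24 to 48 hours and again at 72. Injected embryos are mosaic, so screen a few dozen and expect patches of GFP. Cells that move with the heartbeat are easy to tell from yolk autofluorescence.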